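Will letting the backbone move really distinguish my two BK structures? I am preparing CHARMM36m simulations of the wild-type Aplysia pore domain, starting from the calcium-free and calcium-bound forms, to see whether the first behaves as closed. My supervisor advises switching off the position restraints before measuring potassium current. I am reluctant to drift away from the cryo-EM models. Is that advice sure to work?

Yes, for that pore and force field it is known to work. Leave the restraints on and both structures conduct like open channels. Take them off and the calcium-free one contracts a little, loses the bulk of its cavity water and passes roughly ten times less current, while the calcium-bound one stays conductive. The drift that worries you is about 0.2 nm RMSD, and you should accept it.

That assurance does not extend to mutants with smaller or charged lining residues, which can remain wet. Nor does the result prove that the intact channel closes by drying.

Give each structure 50 ns of restrained equilibration, followed by 200 ns free of both restraints and voltage. From the outset, guard the cavity with dummy atoms that weakly repel lipid tail carbons and nothing else. Then run ten free replicas apiece, for at least 0.5 µs each, at 300 mV and 1 M potassium. Expect some residual water and occasional crossings, and judge closure by comparing current and hydration with the calcium-bound pore.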